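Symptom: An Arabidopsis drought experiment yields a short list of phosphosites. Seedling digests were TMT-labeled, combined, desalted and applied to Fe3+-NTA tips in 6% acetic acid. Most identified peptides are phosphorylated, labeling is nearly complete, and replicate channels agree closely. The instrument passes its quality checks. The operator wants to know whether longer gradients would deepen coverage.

Likely cause: Phosphopeptides are leaving the tip during loading, and no gradient can restore them. A buffer that suits unlabeled digests can be too harsh after TMT labeling. A pure eluate says nothing about how much escaped, and replicates still agree because they share the loss.

Remedy: Make the loading step gentler.

1. Bring 250 µL of glacial acetic acid to 50 mL with water only, giving 0.5% at about pH 3.
2. Use this to equilibrate the tip and to dissolve and load the desalted pool.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by loading buffer. Save everything that passes through.
4. Elute in 200 mM ammonium dihydrogen phosphate, then desalt.

Confirmation: Dry and desalt the saved liquid and enrich it again the same way. Divide each peptide's first-eluate area by its total across both eluates for an upper estimate of recovery.

Cautions: This advice rests on human digests and homemade silica tips, so try both buffers on labeled seedling material. TiO2 also loses labeled phosphopeptides, but this recipe is not meant for it.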